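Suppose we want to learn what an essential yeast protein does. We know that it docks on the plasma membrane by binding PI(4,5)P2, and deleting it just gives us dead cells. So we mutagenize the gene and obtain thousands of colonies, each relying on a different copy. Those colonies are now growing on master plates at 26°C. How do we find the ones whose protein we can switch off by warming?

A specialist would stop at the name of that lipid, because its level rises with heat. Warming may damage the protein while supplying more of what holds it in place. That may be why some pocket mutants fail at 35°C and grow again at 37°C. With 37°C as your only warm plate, you would throw them away, and no retest can bring back a discarded colony.

So replicate every master to 26, 35, and 37°C in the very first round. After two days, keep whatever grows cool and fails on either warm plate. Spot those candidates next to wild type at 26, 30, 35, and 37°C, measuring the real incubator temperatures. Confirm any rebound by repeating it, report the whole profile, and use each allele's worst temperature for your experiments.

We know this behavior from a few related alleles in one background, so we cannot say how widespread it is. Screens at 37°C can work perfectly well. For a new gene, use both warm plates and find out.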